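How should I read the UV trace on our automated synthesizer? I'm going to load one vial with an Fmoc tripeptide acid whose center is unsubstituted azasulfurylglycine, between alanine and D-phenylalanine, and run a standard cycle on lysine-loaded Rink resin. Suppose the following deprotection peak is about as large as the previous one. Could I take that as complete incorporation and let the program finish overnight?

No. That peak counts released Fmoc, and your fragment can transfer mainly its Fmoc-bearing first residue, giving the same signal with two residues missing. Evidence is sparse and your activation conditions may matter, so pause and cleave a few milligrams for LC-MS.

The fragment goes on whole if its sulfonyl-bound hydrazide nitrogen is Fmoc-protected before activation, with Alloc at the N-terminus. Resume the run only if you find good conversion to the full-length intermediate. Otherwise, remake the fragment with those protecting groups and start on fresh resin.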